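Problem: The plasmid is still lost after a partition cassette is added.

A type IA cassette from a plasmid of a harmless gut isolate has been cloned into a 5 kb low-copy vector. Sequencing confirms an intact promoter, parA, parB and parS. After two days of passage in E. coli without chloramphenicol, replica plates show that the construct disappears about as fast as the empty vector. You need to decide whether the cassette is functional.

The usual response is to call the cassette inactive, but direct cloning cannot establish that. ParB can spread outward from parS and silence replication or resistance genes, cancelling the benefit of partition. Adding terminators does not prevent this, and spacers may be too short.

Rebuild with one symmetric, high-affinity lac operator at each end of the complete cassette, including parS. The origin, replication genes, marker and any reporter must lie outside. Then make the decisive change by adding lacIq to the same plasmid, so that plentiful LacI occupies the operators and obstructs ParB. Operators alone can leave retention near background, while extra repressor can raise it to a majority of cells. Grow without IPTG or lactose.

Retest empty and cassette vectors, each with and without lacIq, in three independent cultures. At 0, 20 and 40 generations, find the plasmid-bearing fraction of colonies on nonselective plates, and check copy number by qPCR. Rescue only with lacIq suggests that spreading hid a functional cassette. This remedy is not widely tested, so continued loss does not prove inactivity.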